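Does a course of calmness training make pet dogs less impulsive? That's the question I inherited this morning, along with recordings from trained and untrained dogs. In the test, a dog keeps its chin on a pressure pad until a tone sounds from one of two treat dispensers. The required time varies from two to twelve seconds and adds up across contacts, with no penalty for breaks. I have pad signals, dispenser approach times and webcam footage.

My first thought was to count early trips to a dispenser. But a dog that lifts its chin to go and then settles again has also started too soon, and would score zero. Those false starts take so little effort that they may be several times as frequent as full trips. Training could change them while barely moving my obvious measure.

So I need two main scores per dog: quick lifts and returns before the tone, and dispenser approaches before the tone, each divided by trials. Multiple lifts within a trial all count. Before looking at who was trained, I'll choose duration limits for pad noise and loss of interest, and decide where long holds begin. Then I'll test training, hold length and their interaction, allowing for sex and repeated measures. Any benefit is likeliest to show when waiting is hardest.

I'm borrowing from rodent tasks, so the footage must confirm that these signals are real withdrawals. Even then, a generally lively dog might lift more, and separating that explanation would take an independent activity measure.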